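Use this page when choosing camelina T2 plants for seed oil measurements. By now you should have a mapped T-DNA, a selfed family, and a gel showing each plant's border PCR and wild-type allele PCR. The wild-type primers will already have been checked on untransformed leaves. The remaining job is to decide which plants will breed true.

1. Sequence the wild-type band from each two-band plant. Camelina is hexaploid, and a same-sized homeolog may amplify only when both target alleles are interrupted, so untransformed controls can miss it.
2. Inspect bases that distinguish the subgenomes. Target bases support hemizygosity, while homeolog bases suggest homozygosity.
3. Replace off-target primers with ones whose 3' ends mismatch the homeologs. Only homozygotes should then lose the band.
4. If reads are on target but twelve or more carriers include no homozygote, prefer another event, because this insertion may be abnormal.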